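Can a sample hide the very response that it provokes? Caterpillar secretions make rice leaves produce hydrogen peroxide, but also dim the luminol light used to measure it. The leaves therefore seem unresponsive, although a clean peroxide standard makes luminol glow normally. In general, calibration in a clean liquid misses whatever a sample does to detection.

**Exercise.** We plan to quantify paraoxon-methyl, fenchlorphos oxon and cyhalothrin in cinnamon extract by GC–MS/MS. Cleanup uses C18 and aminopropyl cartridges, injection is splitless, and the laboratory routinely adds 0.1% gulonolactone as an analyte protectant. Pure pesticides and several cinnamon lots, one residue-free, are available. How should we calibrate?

**Solution.** The targets reach the instrument in company that may depress their response. Cinnamon constituents stand where the secretions did, so solvent calibration might pass a contaminated lot.

Despite the enhancement expected of oxons, these two can read about half their true level in another herbal preparation, even with gulonolactone in the solvent standards too. Matrix and protectant together may be responsible, although cyhalothrin benefits from the protectant. Cinnamon must be checked.

Prepare standards in cleaned, residue-free cinnamon extract, bracketing the limit. Compare them with solvent standards in triplicate, with and without gulonolactone, and choose conditions for each analyte. Accept those conditions when independent pre-extraction spikes at the limit recover 70–120%, with a relative standard deviation of at most 20%.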